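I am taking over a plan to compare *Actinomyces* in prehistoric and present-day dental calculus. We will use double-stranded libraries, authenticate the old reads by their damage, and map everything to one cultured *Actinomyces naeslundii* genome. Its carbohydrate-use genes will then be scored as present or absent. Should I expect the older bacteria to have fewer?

Everything that aligns will be treated as one uniform pool. If that pool has unlike parts, and different parts dominate each period, I will report a change that none of them underwent. Blood-separating strips offer a comparable pattern: uniform-looking plasma yields more protein beside the red cells, for no known reason, so moving the cut alters the result.

Here the parts would be related species. If an uncatalogued relative is commoner in the old calculus, reference genes that it lacks will look like later dietary adaptations. Its own extra genes will be invisible. So I might well see fewer genes, although for *Actinomyces* this is only a suspicion.

The precedent is *Candidatus* Tannerella abscondita, which maps to *T. forsythia*, lacks prtH and forsylisin, and imitates an ancestor that later became virulent. Authentic damage cannot expose such a substitution. I will assemble each sample separately and cluster the genomes with others from across *Actinomyces* at 95% average nucleotide identity before choosing references. Then I will compare genes within species, confirming absences with reads. A trend caused by species turnover should disappear.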